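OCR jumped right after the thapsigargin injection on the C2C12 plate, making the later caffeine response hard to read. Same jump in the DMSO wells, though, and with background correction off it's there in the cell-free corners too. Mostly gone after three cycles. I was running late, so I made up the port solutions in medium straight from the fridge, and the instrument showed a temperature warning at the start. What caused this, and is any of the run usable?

The jump is almost certainly a temperature artifact from the cold port solutions. It appears with DMSO, so it isn't specific to thapsigargin, and in cell-free wells, so it isn't respiration. The oxygen sensors are temperature sensitive and cold medium holds more dissolved oxygen, so rates are distorted until the well equilibrates. The warning suggests that the instrument or plate wasn't at temperature either.

Much of the run may be usable, and I'd check it in this order:

1. Look at the temperature log and baseline. If both were stable before injection, keep the last baseline readings. If they were drifting, avoid expressing results as a percentage of baseline.
2. Check that the blank wells agree, then turn background correction back on. It may not remove the whole jump, because corners warm differently and cooling also affects the cells.
3. Exclude the three affected cycles from every group, plus any further ones before the blanks settle. The early thapsigargin response is lost, but a sustained difference from DMSO is interpretable.
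4. Inspect the blanks at the caffeine injection, since that solution also started cold but had longer to warm. If they stay flat and the cell traces had settled, measure each well's caffeine peak from both its pre-drug baseline and its last reading before caffeine, and compare thapsigargin with DMSO. Any lasting rise in resting OCR with thapsigargin shrinks the second measure even if the peak is unchanged, so infer inhibition only if the rise from the pre-drug baseline also falls.

If the pre-drug baseline was drifting, caffeine went in while the traces were still recovering, or the blanks jumped by an amount comparable to the response, treat that comparison as exploratory and repeat it.

For the repeat, make the port solutions in assay medium at 37°C and pH 7.4, give the cells 45 to 60 minutes in the non-CO2 incubator, and wait for the temperature warning to clear. Leaving the instrument on overnight helps. Allow five or six cycles between injections, and include wells that receive medium in place of caffeine. Check that the caffeine is fully dissolved, too: concentrated solutions can crystallize in the cold, so this plate may have received less than you intended.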